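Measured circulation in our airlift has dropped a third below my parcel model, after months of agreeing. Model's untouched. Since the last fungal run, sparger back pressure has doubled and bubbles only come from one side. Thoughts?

Your sparger is almost certainly partly blocked, probably with biomass from the fungal run. Doubled back pressure and one-sided bubbling both fit, and a lopsided plume can recirculate liquid within the riser instead of driving it round the loop. The extra resistance may also have cut the gas flow. I'd leave the model alone.

Remove the sparger and rinse it, then soak it in 1 to 2% sodium hydroxide at 50 to 60 °C for an hour or so, if the materials allow, wearing gloves and goggles. Backflush it, and sonicate if it's sintered. If pressure stays high, rinse thoroughly and try citric acid for mineral scale. Clean before autoclaving again, since heat bakes residue on. A sinter that doesn't recover is best replaced.

Test it in water at your usual flow, looking for even bubbling and the original back pressure. If bubbling is even but pressure remains high, check for a wet inlet filter or restricted line. If both recover but circulation doesn't, look for mycelial mats in the downcomer and bottom clearance, and verify the gas flow at the outlet.

In future fungal runs, keep a little air flowing until the vessel is drained so broth can't seep into the pores. Logging back pressure at a fixed flow before each batch will catch the next blockage early.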